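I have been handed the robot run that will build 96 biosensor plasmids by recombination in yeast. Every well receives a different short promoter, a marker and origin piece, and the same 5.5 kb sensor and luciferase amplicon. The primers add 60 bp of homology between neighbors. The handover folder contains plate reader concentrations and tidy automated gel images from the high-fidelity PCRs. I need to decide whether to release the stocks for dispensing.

A long amplicon can have the expected apparent size and concentration yet lack the terminal overlaps needed for assembly. Nothing in my folder would detect that. One bad sensor stock would affect every well, and the wells could still grow because the marker and origin can close without it.

I will therefore hold the run and re-amplify diluted, purified stocks with 20-mers matching their extreme ends. The production primers are unsuitable because they would write the tails back on. I need a no-template well and a finished plasmid as a positive control, if we have one.

A negative stock beside a positive control sends me back to the original template with a different polymerase, followed by another test. Two negatives mean I must fix the assay. I would trade a little fidelity for usable ends, since we can sequence the plasmids we retain.

Even a positive stock may be only partly intact, and I do not know how widely this problem occurs. I will pilot a few wells at about 50 fmol per fragment and check their junctions.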